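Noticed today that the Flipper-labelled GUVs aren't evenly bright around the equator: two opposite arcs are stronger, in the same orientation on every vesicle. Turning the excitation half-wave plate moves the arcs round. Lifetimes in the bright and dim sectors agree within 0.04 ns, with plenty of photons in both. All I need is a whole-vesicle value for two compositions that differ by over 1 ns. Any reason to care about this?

No, you can carry on. This is ordinary photoselection. Flipper sits roughly parallel to the lipid chains and absorbs best when its long axis lines up with the excitation polarisation, which happens on two opposite sides of the equator. Seeing the arcs follow the half-wave plate confirms it, since real lipid domains would neither follow the plate nor line up across vesicles.

It would matter if the lifetime varied appreciably around the ring, because a whole-vesicle value favours the bright sectors. Yours agree within 0.04 ns, at most 4% of the difference you're measuring, so no reweighting of those sectors could change your conclusion.

Leave the plate at one angle for both compositions, image at the equator, and pool the photons from the whole ring into one decay per vesicle. Draw the mask generously enough to include the dim arcs, as automatic thresholding can split one vesicle into two objects. Use the same fit model and lifetime measure throughout, and keep the temperature and osmotic conditions matched, because both affect lipid packing. Then compare the per-vesicle values, ideally across about three independent preparations.

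If you'd like even rings for a figure, a quarter-wave plate set to give circular polarisation at the sample will do it. For the measurement itself, a line in the methods saying that excitation was linearly polarised and sector lifetimes agreed within 0.04 ns is enough.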